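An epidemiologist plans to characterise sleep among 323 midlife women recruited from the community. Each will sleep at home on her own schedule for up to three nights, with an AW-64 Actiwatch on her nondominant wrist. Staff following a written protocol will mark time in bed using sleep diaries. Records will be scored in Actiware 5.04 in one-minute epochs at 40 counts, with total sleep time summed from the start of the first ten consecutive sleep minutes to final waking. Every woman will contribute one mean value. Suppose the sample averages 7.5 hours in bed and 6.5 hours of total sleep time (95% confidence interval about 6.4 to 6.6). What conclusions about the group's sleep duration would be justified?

An Actiwatch records wrist movement, and the software scores a minute as wake when its activity, weighted with that of neighbouring minutes, exceeds 40 counts. Lying awake quietly can therefore count as sleep, while restless sleep can count as wake.

To shift the group mean substantially, one error would have to greatly outweigh the other, as can happen in insomnia patients who lie still for hours. These are community women on their own schedules, and the watch is already registering an hour of wake in bed, giving an ordinary sleep efficiency of 87%. The two errors partly offset each other. Any remaining bias lies outside what the confidence interval measures, but even a rough allowance of 10 to 20 minutes leaves the description much the same.

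It is justified to conclude that these women sleep about 6.5 hours a night at home, as measured by actigraphy. Three nights describe any one woman only loosely, but averaging across 323 women gives a group mean with a sampling margin of about six minutes.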